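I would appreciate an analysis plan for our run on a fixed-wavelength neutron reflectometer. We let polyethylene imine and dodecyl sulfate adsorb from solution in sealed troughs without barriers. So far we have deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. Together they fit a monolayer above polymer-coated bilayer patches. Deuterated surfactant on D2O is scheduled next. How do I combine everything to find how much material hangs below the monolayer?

Each isotopic contrast is a separate sample, and the amount assembled beneath its monolayer may differ. Agreement between your first two does not settle the third. With deuterated surfactant on D2O, a fitted coverage of roughly 40% can give way to nothing detectable. Adsorbed layers can also vary with contrast, although the mechanism is unproven and the size and direction for yours are unknown.

1. Before the run, simulate every contrast from zero coverage to above your present value. Start the new one without the bilayer or the polymer beneath it, retaining the polymer bound to the monolayer.

2. Work out what is visible. Each layer's scattering length density is Σφᵢρᵢ, the sum of component volume fractions times their scattering length densities, corrected for proton exchange. A deuterated bilayer almost matches D2O, so the new curve will reveal patches chiefly through their polymer.

3. Tie the chain, headgroup and bound-polymer parameters across all curves, with equal moles of chains and headgroups.

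4. Tie the extended layers' thicknesses too, but fit their surfactant and polymer fractions for each contrast, with lower bounds of zero. This step matters most, because forcing patches onto a curve that lacks them can distort the shared polymer layer. Run a fully tied fit as well, and prefer it unless separation is clearly better.

5. Sum the surfactant excess over layers as Γ = Σφd/(N_A V), with thickness d, Avogadro's number N_A and molecular volume V. Check it against air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. More than about 4.2 μmol/m², a full monolayer, supports extended structures for that composition alone.

If a coverage refines to zero, write that no extended structures were resolved. A nearly invisible bilayer, misassigned polymer or sample variability could contribute, so follow up with fresh samples and ellipsometry on each composition.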